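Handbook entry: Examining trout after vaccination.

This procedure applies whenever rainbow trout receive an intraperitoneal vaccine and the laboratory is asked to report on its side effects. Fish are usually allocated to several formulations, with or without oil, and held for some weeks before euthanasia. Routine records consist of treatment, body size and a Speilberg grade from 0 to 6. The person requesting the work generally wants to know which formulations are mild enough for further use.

1. Schedule early and late necropsies, because reactions can resolve or emerge. Include untreated and buffer-injected fish each time to separate background and needle effects.

2. Check the intact fish for distension. Open it ventrally, sparing the injection site, and enter fluid and residue as distinct findings. A fluid-filled fish can score low on every scale.

3. Always supplement Speilberg with independent pigmentation and adhesion grades (0 none, 1 single, 2 moderate, 3 extensive), inspecting the fat below the puncture. The salmon-derived scale registers pigment only at 5–6, whereas even plain bacterin can pigment trout that have no adhesions.

4. Collect the injection site and fat, anterior kidney, spleen, liver and heart into fixative regardless of appearance, as lesions may be microscopic. Stain with hematoxylin and eosin and with martius scarlet blue. Red fibrin inside vessels suggests thrombosis, but a vaccine cause is unproven, so compare its location and frequency with controls.

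5. Analyze each scale per sampling with Kruskal–Wallis and Dunn's tests, since grades are ordinal. List affected/examined counts throughout.

6. Where only low Speilberg grades exist, report minimal or absent adhesions and name what went unassessed.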